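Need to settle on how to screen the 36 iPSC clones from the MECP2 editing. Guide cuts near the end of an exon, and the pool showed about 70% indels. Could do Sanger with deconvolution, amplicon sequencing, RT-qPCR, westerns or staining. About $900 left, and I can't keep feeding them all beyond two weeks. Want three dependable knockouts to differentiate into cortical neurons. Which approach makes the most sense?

I'd use Sanger with deconvolution, then confirm the best by western. Sequence a 500 to 700 bp amplicon from all 36 plus the parent and analyse with ICE or TIDE, for roughly $250 to $400. Freeze every clone now to remove the feeding deadline.

Shortlist six to eight with only frameshift alleles, avoiding splice-site indels, which can yield in-frame products or leave some normal splicing. Such clones might blot blank as iPSCs yet make protein as neurons. MECP2 is X-linked, so male lines need one hit, while female lines need both because X inactivation can erode.

Blot with an N-terminal antibody to catch truncations. MeCP2 is low in iPSCs, so include parental lysate and reconfirm in neurons. Keep an unedited clone as a control.

Amplicon sequencing is worthwhile for ambiguous traces. Skip staining as a screen, and RT-qPCR too, since mutant transcripts often escape decay.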